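This method is for testing, by competition with purified protein, whether a bacterial surface protein mediates attachment to cultured cells. Adding the protein is supposed to lower adhesion, but it can raise it instead. With Lactobacillus plantarum WCFS1 on carcinoma cells, the full-length oligopeptide-binding protein Lp_0018 raises adhesion roughly ten- to thirtyfold at 10 µg/ml, and the rise grows with dose.

This protein binds both the bacteria and the host cells, bridging them. It needs its N-terminal region to bind bacteria, and probably attaches to host cells through heparan sulfate. Its substrate-binding domain alone neither binds bacteria nor raises adhesion.

Before interpreting a competition assay, test your tagged protein for binding to intact bacteria and, separately, to host cells. Flow cytometry is one way to do this. Look for bacterial clumping too, which could also inflate adhesion. Take even weak bacterial binding seriously: a related L. plantarum protein that binds weakly can still double adhesion.

If the protein binds both partners, compete with a fragment lacking the bacteria-binding region. For an oligopeptide-binding protein like this one, remove the N-terminal region and keep the substrate-binding domain. A predicted structure may help you choose boundaries. Confirm that the fragment has lost bacterial binding and still binds host cells, and try new boundaries if it fails either test.

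Run the fragment, the full-length protein and an irrelevant protein such as bovine serum albumin side by side, each at 10 µg/ml. One way is to add them with fluorescently labeled bacteria at an OD600 of about 0.5, incubate for one hour, and wash three times with phosphate-buffered saline before measuring bound bacteria.

In the L. plantarum system, expect the fragment to cut adhesion by about a quarter to two thirds on most carcinoma lines, though a line can show no inhibition at all. The fragment probably occupies host sites that the native protein uses. Other adhesins could share those sites, so confirm the protein's role by deletion and complementation where feasible. If adhesion stays flat, try a higher dose or another line before rejecting the candidate.

Strong enhancement holds for this protein and strain across several carcinoma lines in culture. With other strains, adhesin families or healthy cells, run the cheap bacterial-binding test anyway, and compare full-length protein with albumin before investing in a truncation. If the full-length protein neither binds bacteria nor raises adhesion, keep it as the competitor. Otherwise, compete with a fragment that binds only host cells.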